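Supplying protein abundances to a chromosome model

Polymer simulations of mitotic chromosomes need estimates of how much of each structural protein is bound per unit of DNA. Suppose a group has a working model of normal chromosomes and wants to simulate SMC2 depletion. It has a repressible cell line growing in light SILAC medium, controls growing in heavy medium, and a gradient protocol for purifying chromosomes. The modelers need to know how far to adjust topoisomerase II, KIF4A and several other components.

Most workers would begin by pooling equal cell numbers, expecting handling losses to cancel. They cancel only if both kinds of chromosome survive equally well. Condensin-depleted chromosomes appear to be fragile, and their recovery can be about half that of controls in the same tube. The simulation would then receive halved values for proteins whose loading had never changed.

Rescaling those data to a histone is not a dependable remedy. One possible reason is that co-purifying material does not follow chromosome yield, so the correction makes unchanged background appear enriched. The samples should be balanced physically, after purification.

1. Select a depletion time that permits about 80% mitotic cells, accepting partial depletion if necessary. Lower indices introduce contaminating nuclei.
2. Isolate depleted and control chromosomes separately under identical conditions. Start with extra depleted cells, and pool about three preparations per condition.
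3. Determine each pool's DNA concentration, c, with PicoGreen. Stay within the linear range and measure before adding SDS sample buffer.
4. Choose a DNA mass, m, that the smaller pool can provide, and combine a volume m/c from each. This step compensates for unequal recovery. Process the mixture as one sample thereafter.
5. Calculate R, the light/heavy ratio, and verify that it is near one for every core histone. Otherwise, recheck the DNA assay and consider a real histone change before continuing.
6. Remove residual mixing error by calculating log2(R_protein/R_H4). The other condensin subunits should fall selectively.

For the simulation, multiply each control abundance by the unlogged value R_protein/R_H4. Make small adjustments only when they recur in independent pools, because the two conditions no longer share isolation errors.

Support for this procedure comes from one cell line, with fragility inferred indirectly. Lower DNA yield per mitotic cell alongside unchanged micrococcal nuclease ladders would point to poor recovery in the line at hand. The values also describe only surviving chromosomes, so any parameter that strongly affects the model should be checked by imaging intact cells.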